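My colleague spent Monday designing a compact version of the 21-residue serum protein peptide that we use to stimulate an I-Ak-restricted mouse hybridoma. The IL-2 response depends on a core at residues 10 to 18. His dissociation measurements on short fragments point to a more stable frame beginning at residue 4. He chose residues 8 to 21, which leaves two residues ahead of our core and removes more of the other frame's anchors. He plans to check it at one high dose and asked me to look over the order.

I would start at residue 6, which is P-4. That already removes the other frame's P1 at residue 4. Cutting to 8 discards two native residues that may contribute severalfold to potency, even though the conserved backbone contacts remain. His dissociation rates don't justify that risk. They cannot establish competition, and short fragments may understate our register's stability.

He should keep the core native and compare the parent with starts at 6, 7 and 8, using identical C-termini and terminal chemistry. A version starting at 6 with glycines at 6 and 7 will distinguish length from side-chain effects, though he should expect only partial rescue from spacers.

One high dose could hide a potency loss. He should titrate everything together, fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and accept only peptides that repeatedly preserve both EC50 and maximum. Improvement after disrupting the other frame would suggest competition.

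Support for P-4 comes mainly from one epitope on one allele, so his series may yet justify a shorter flank.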